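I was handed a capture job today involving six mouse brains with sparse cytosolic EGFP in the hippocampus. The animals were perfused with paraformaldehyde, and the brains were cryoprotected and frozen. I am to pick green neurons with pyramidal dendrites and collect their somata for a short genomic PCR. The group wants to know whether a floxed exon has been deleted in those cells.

My first question is whether I will still see dendrites at the capture scope. Soluble reporters disappear when unfixed tissue is frozen, thawed and air-dried, apparently because they drain through broken membranes. With that material I would ask for a multipass transmembrane fusion like ChR2-YFP, which keeps its outline through ethanol and xylene. If cell bodies were enough, I would first try the existing EGFP with fresh embedding and sections held frozen until rapid dehydration.

These brains, though, were fixed before they were ever frozen. The EGFP is already crosslinked in place, so thawing will not let it drain away. I have no reason to request new animals or special cold handling, and a short DNA amplicon is a reasonable target in fixed tissue.

I'll section as usual, set the exposure on the first slide, and choose cells by their green dendrites. Then I'll extract with our fixed-tissue DNA kit, including proteinase K digestion and crosslink reversal, and run the PCR with unlabeled neighbors and a blank cap as controls.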